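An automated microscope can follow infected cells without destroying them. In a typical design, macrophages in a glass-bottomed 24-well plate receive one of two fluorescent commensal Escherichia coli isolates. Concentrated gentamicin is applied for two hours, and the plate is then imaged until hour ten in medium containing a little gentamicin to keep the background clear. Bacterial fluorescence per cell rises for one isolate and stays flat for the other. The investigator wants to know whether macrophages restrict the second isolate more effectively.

Such curves arise from everything acting on the bacteria during imaging, including the medium. Macrophages continually take in fluid by pinocytosis, so over several hours gentamicin can reach their passengers. A flat trace may simply identify the more drug-sensitive isolate. Using a microscope does not remove this bias, and neither does giving every well the same dose.

The essential change is to image in antibiotic-free medium.

1. Measure killing of each isolate over time in the culture medium. Select the lowest concentration that eliminates both within one to two hours.
2. Infect for one hour at about one bacterium per cell, wash three times, and apply that concentration for two hours.
3. Rinse three times with 1 ml of warm drug-free medium. Lyse and plate companion wells for baseline colony-forming units (CFU).
4. Begin imaging in 500 µl of warm complete medium containing no gentamicin, penicillin or streptomycin.
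5. Plate supernatant after rinsing, between imaging rounds, and at the end.
6. At hour ten, inspect the monolayer, wash, lyse and plate. Dead bacteria can remain fluorescent, so these counts support the images.

Percentage uptake is 100 × baseline CFU / inoculum CFU, and survival is final CFU / baseline CFU.

Accept the run if supernatant CFU per well stay small relative to lysate CFU. Otherwise, improve the kill and rinses, exchange the medium periodically, or record for less time. If continuous antibiotic proves unavoidable, use the lowest effective concentration and image drug-free wells beside it. Distrust curves that separate only under gentamicin, with the more sensitive isolate lower.

No safe concentration or correction factor is established. The effect's size is particularly uncertain for bacteria that remain in phagosomes, and these paired wells let you measure it.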